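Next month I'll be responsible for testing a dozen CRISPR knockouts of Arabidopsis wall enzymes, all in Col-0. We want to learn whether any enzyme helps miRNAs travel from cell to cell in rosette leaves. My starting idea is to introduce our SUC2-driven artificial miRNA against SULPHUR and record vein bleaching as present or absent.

That checklist would pass even *pmr5* and *pmr6*, which have real movement defects but keep unmistakable, if narrower, bleached zones. I need the miRNA made in the epidermis under ATML1, where those mutations show up as partly regreened blades.

I'll measure the yellow fraction of each rosette against the reporter parent. Low miRNA alone won't disqualify a knockout. First I'll compare its mesophyll-to-epidermis miRNA ratio with the parent's, taking a drop as evidence for impaired transfer. All twelve will be crossed to one single-locus ATML1 line.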